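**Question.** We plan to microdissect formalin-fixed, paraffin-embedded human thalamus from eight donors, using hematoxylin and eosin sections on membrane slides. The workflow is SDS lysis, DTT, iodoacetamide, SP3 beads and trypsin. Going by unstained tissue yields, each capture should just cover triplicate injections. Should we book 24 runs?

**Best answer.** Your estimate comes from cleaner material than your reactions will receive, and carried-over chemicals can undermine an otherwise dependable step. Acidic culture fluid, for example, can dim fluorescent sensor bacteria, by an unknown mechanism, unless it is neutralized first.

Your carryover is stain, with eosin the likely offender. Reducing and alkylating in that lysate can remove up to 80% of your yield, leaving less than one injection per donor.

Move the bead clean-up ahead of both reactions, which returns yield to about the unstained level. Use 200 µg of beads in 70% acetonitrile, followed by two 70% ethanol washes and one acetonitrile wash. Resuspend, reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide and digest. Book once a fluorometric peptide assay on a spare capture confirms enough for triplicates.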